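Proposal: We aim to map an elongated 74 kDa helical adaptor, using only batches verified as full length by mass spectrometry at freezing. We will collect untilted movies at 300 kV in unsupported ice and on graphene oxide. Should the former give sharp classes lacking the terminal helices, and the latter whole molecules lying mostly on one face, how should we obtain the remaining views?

Review: Missing helices usually suggest proteolysis, but the mass check answers that. My concern is that a dataset would be judged by its sharpest averages. When noisy observations are sorted into a limited number of groups, the commonest kind defines those groups, and rarer kinds are absorbed or rejected. Here partial adaptors could conceal whole ones, so you would underestimate the unsupported data and perhaps discard the very views you need.

Search for that intact minority first. Process the graphene oxide data separately to learn which density marks a complete adaptor. Then reopen the full unsupported stack, rejects included, remove the large partial classes, and repeat 2D classification with more classes until no new complete views emerge. Keep even sparse classes that show secondary structure and the terminal helices. Select in 2D, since 3D classification appears less accurate at this separation, although the evidence covers only one protein. If the orientations complement those on graphene oxide, merge the intact particles, remove duplicates and refine.

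If the search does not supply the views, try a small collection tilted by 30–35°. Tilting costs signal and gives mixed results, so extend it only if the map improves.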